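Sorting mouse blood into plates is meant to deliver one white cell per well for RNA sequencing. Yet many wells contain haemoglobin transcripts, probably because a red cell, which has no nucleus for the sorter to detect, travels with the chosen cell.

Droplet sequencing of epithelia has a similar weakness. Neighbours that stay attached are read together, and probably explain many apparent intermediate cells with abundant RNA and two lineages' markers. Both methods record one individual wherever they cannot resolve a group.

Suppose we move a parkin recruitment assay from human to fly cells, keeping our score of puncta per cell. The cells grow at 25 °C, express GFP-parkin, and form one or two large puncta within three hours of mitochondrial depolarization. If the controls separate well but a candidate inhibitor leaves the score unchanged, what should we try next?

This score also gives each object a value of one, whatever it contains, so pooled material adds bulk without adding number. The punctum corresponds to the well or droplet, and parkin-coated mitochondria to the cells inside. An inhibitor could remove much of the parkin, leave the punctum visible, and be dismissed as inactive. In fly cells this remains a suspicion, which a submaximal stimulus can test: a useful readout should fall between the controls.

Unlike a sequencing doublet, the group is the very response we want, so the next step is to measure its contents. Reopen the images and check that the size filter retains large clusters. For each cell, sum the punctum areas and divide mean punctum fluorescence by that of the remaining cytoplasm. Use these in place of the inherited count, which can separate controls and still miss partial inhibition.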